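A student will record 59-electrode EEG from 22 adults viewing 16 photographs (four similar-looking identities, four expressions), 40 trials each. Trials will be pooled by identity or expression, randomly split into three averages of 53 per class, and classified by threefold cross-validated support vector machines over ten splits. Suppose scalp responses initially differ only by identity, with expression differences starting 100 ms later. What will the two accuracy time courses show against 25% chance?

Each identity class contains 160 trials, with 40 from each expression, and each expression class likewise contains 40 from each identity. Splitting a class into three averages of 53 uses all but one trial. The classifier trains on two averages per class and is tested on the third, so no trial appears on both sides of a given test.

The same photographs do appear on both sides, which raises the question of whether the classifier could succeed by recognising particular images. To produce early expression decoding that way, individual photographs would have to evoke distinct early responses beyond the effect of identity. Here the early responses differ only by identity, so the four photographs of one person evoke the same expected signal. Every expression class contains the same four people in equal numbers, leaving the class means identical. Random splitting makes the mixture slightly uneven in individual averages, but gives no consistent cue to expression. Reusing the photographs limits claims about generalisation to new pictures, but it does not alter the time courses in this case.

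For identity, the class means separate as soon as the early response begins, and averaging 53 trials reduces independent noise roughly sevenfold, helping to reveal even modest differences. The expression means separate only when their own signal arrives. Repeating the analysis over ten splits and averaging across 22 participants steadies both curves, although the exact point at which each becomes significant will depend on its signal strength.

Both curves will therefore begin near 25%. Identity accuracy will rise above chance first, while expression accuracy stays around chance for roughly another 100 ms and then rises too.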